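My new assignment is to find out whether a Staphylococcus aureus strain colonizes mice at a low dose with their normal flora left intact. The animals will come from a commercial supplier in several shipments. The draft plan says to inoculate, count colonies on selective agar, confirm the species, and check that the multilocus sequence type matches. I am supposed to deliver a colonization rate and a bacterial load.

I need a readout that turns negative when inoculation fails, and this one might not. Supplier mice can harbor S. aureus of our sequence type, even if ours is ST8. If that resident excludes our strain, I could score total failure as total success. I don't know how likely that is, since the evidence is incidental, so I'll look directly.

Each shipment needs nasal and fecal cultures before dosing, because one clean delivery doesn't clear the next. I'll bank isolates, drop cages with carriers, and house shams from each shipment separately to reveal carriage I missed.

Above all, I need more resolution than seven conserved genes provide. I'll compare spa repeat sequences from the stock, any residents, and fourteen random colonies per animal, which gives about a 95% chance of catching a strain making up a fifth of the population. If a resident shares our spa type, I'll compare genomes.

My rate will count only mice with confirmed inoculum as colonized, and my load will be total CFU times the matching fraction.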